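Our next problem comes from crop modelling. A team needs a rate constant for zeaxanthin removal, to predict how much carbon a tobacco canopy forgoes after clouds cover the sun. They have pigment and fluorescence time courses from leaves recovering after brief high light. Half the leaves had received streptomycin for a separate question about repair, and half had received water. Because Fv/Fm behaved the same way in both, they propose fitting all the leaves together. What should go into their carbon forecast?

Give the model the constant from the water leaves alone. Streptomycin can make zeaxanthin linger even after gentle stress, and agreement in Fv/Fm does not make the groups interchangeable. You might object that the epoxidase comes from a nuclear gene. It does, but the drug appears to act by an indirect route, conceivably through the halt in photosystem II repair.

Start by expressing each sample as DEPS = 100 × (Z + 0.5A)/(V + A + Z), the de-epoxidation state, where V is violaxanthin, A is antheraxanthin and Z is zeaxanthin. Keep the treatments apart, check that their peaks are comparable, and fit each low-light decline separately. After several hours, treated leaves may sit something like ten percentage points higher.

Now follow the error downstream. Pooling would make recovery look too slow. The simulated canopy would go on dissipating energy too long in the shade, and the team would overestimate the carbon lost.

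The size of this drug effect is not firmly established, so don't subtract a standard correction. Run the forecast once with the water fit and once with the pooled fit to see how much it matters here, and report the water version.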